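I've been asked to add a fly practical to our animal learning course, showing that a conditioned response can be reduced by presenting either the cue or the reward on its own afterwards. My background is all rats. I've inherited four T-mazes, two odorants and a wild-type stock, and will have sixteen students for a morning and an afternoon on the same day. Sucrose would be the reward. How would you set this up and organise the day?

Run four teams of four, training in the morning and testing in the afternoon. Each team compares odour alone, sucrose alone and handling only. Give the sucrose-alone treatment in housing vials, away from the odorants, because sugar in the T-maze or with a new odour can leave the response intact. Why the container matters is unclear. Unlike rats, flies are tested once, in batches, and each score averages two batches with opposite odours rewarded. That means 24 batches of 60 to 100, plus spares.

Starve young adults for about 20 hours in vials of 1% agar, and dry filter papers soaked in saturated sucrose overnight.

From 9:30 to 11:00, train staggered batches with two minutes of one odour on plain paper, 30 seconds of air, then two minutes of the other with sucrose. Two hours after training, give the odour group two 2-minute exposures, 15 minutes apart, to the rewarded odour in the maze. Give the sucrose group five minutes in agar vials lined with dried sucrose paper, and controls the same with plain paper. From 2:30, test in the same order, allowing two minutes to choose in darkness. Score flies choosing the rewarded odour minus those choosing the other, divided by their total, and pool the class results.

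Keep flies near 25°C, with water but no food, and avoid anaesthesia. Rehearse the whole day beforehand, balancing the odours so naive flies split evenly and aiming for control scores around 0.3, including after odour-free maze handling. Sucrose alone is the less certain effect, and longer feeding also lowers scores through satiety, so have students check sugar preference in spare treated flies. Keep your rehearsal data, since four replicates will be noisy.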